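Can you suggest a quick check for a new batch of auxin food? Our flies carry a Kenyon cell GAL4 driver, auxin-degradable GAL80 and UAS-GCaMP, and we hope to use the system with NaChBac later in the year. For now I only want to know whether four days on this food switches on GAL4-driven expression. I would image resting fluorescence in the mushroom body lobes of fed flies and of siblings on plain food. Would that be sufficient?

Image the lobes of the auxin-fed flies and their plain-food siblings with identical laser power, gain and depth, just as you propose. Use flies of the same age, outline the same lobe region in each, subtract background, and compare mean resting fluorescence. Clearly brighter lobes in the fed group show that the food has switched on the reporter. You need neither odour delivery nor electrodes.

Lobe imaging becomes misleading when it is used to judge firing after a channel has been expressed for days. Four days of adult-only NaChBac leaves odour-evoked calcium looking normal in Kenyon cell axons and dendrites, despite strongly suppressed spiking and impaired learning. A claim about firing in that setting needs spikes counted against injected current at the behavioural time point, with cell-body imaging able only to reveal a deficit.

Your present question is whether GCaMP is being made, and its fluorescence addresses that without any inference about excitability. Run the comparison, and put the batch into use if the fed flies light up.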